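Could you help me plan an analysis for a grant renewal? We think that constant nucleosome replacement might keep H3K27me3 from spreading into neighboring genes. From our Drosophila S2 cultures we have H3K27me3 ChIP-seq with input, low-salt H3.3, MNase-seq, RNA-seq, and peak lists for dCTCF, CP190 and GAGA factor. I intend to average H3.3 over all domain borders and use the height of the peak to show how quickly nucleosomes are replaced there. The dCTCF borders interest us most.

Reading H3.3 height as exchange speed is customary, but at dCTCF borders it probably gives the wrong sign. H3.3 peaks there while incorporation of newly synthesized histones dips. I suggest this plan.

1. Above all, obtain S2 metabolic labeling data, such as CATCH-IT, and base every statement about speed on them.
2. Locate the H3K27me3 transitions in 200 bp bins and orient them alike, checking that expression is higher on the euchromatic side.
3. Split the borders by the proteins bound within 1 kb, since one average would blend opposite behaviors. Keep each protein's non-border sites for comparison.
4. Compare labeling at the H3.3 peak with its flanks. GAGA factor sites, where both signals should climb, are your positive control.
5. Use your MNase-seq to ask whether a dip merely reflects having fewer nucleosomes.

If the deadline comes first, claim only H3.3 enrichment and acknowledge that available labeling points toward slower replacement at dCTCF borders. That expectation rests on averaged profiles in a single line and cannot establish what stops spreading.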